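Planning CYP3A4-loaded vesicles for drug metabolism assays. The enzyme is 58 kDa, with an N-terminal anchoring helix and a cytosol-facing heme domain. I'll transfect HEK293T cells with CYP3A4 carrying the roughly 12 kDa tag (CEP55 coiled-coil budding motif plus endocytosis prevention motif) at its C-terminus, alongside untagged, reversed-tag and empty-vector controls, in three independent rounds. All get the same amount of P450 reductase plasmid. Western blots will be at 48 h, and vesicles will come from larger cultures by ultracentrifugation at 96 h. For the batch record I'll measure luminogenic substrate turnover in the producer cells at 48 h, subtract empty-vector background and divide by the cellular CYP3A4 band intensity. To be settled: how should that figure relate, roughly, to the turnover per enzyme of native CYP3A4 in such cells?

The light reports substrate converted by folded, heme-loaded CYP3A4 receiving electrons from reductase, whereas the band counts all CYP3A4 protein, active or not. HEK293T cells have very little activity of their own toward a selective substrate such as luciferin-IPA, and your reductase-matched empty vector covers that background. A dead fusion would therefore give a band with essentially no net light.

The main question is whether the tag lowers the active fraction or obstructs electron transfer. Membrane insertion is directed by the N-terminal helix, which is untouched, so the fusion should sit in the ER facing the cytosol, alongside reductase and with access to NADPH. CYP3A4 generally tolerates C-terminal additions, even a whole fused reductase domain. The coiled coil may pair up enzyme molecules, but P450s already associate in membranes. A severalfold loss would require most molecules to lose heme or reductase access, which is unlikely from this tag.

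Budding could also remove enzyme or separate it from reductase. However, exported enzyme drops out of both the cellular band and the cellular activity, since vesicles in the medium lack a sustained NADPH supply. To distort the ratio substantially, much of the retained enzyme would have to be stranded away from reductase. The tag recruits budding machinery but provides no obvious ER exit signal, so that fraction should be small.

Expect the tagged enzyme's turnover per unit band to be about the same as that of native CYP3A4, roughly within twofold. Record it relative to your untagged control, using fresh assay medium, matched cell amounts and the same CYP3A4 antibody in its linear range for the roughly 70 and 58 kDa bands. The figure describes enzyme in the producer cells, so vesicle loading and activity need their own measurement, with NADPH supplied and reductase accounted for.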